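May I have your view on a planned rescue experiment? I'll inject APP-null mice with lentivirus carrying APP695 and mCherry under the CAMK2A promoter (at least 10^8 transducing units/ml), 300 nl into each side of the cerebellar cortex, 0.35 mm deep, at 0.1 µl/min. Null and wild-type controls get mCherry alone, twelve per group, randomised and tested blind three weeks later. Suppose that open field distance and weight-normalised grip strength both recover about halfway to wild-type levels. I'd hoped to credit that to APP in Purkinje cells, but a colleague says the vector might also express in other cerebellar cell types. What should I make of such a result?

The promoter is what I notice, because although CAMK2A suggests excitatory neurons in the forebrain, in the cerebellar cortex it is essentially a Purkinje cell gene. A promoter fragment can leak, so some interneurons or glia might express APP. But to explain half the deficit recovering, those stray cells would have to outweigh the population that the promoter favours, and that seems unlikely. A shallow 300 nl injection should also largely spare the deep nuclei. So I'd let my worry go. Show mCherry overlapping calbindin in your routine injection-site sections, and read recovery over the mCherry-only nulls as a partial rescue of both measures by APP expressed in Purkinje cells.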